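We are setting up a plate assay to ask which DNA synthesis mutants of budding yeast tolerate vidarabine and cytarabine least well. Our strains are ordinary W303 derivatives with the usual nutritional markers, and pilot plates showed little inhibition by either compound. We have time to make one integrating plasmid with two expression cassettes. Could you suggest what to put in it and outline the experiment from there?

The usual first attempt borrows from BrdU labelling strains and combines the human transporter ENT1 with a broad-specificity enzyme such as deoxycytidine kinase (DCK). That risks a weak vidarabine response, since DCK works poorly on it and yeast's adenosine kinase does not fill the gap. With suitable medium, both drugs already enter well enough, and what limits them is initial phosphorylation. Use your two slots for **human adenosine kinase (ADK) and human DCK**.

First, assemble the plasmid. Flank ADK with the TEF1 promoter and CYC1 terminator, give DCK the ADH1 promoter and terminator, and target the whole unit to LEU2.

Second, correct any ade2 and ura3 alleles separately, because the assay uses defined plates lacking adenine, uracil, leucine and thiamine. Check your nitrogen base, as standard formulations contain thiamine. Its absence may increase native transporter expression, though this is only an inference.

Third, find a working dose of each drug. Spot threefold serial dilutions of the parent with and without the plasmid, alongside a plasmid-bearing Pol δ proofreading mutant, and follow them for five days. Try 10–20 μM initially. That guidance applies to strains with ENT1 and thymidine kinase as well, so yours may differ. Screen your mutants at a concentration that holds back the proofreading control but lets the engineered parent grow.

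Fourth, verify the differences. Immunoblot both enzymes across the panel so that uneven expression is not mistaken for a mutant phenotype. Include gemcitabine plates, where parent and proofreading mutants should suffer about equally.

This design is known to suffice in W303. Whether each kinase is indispensable, and how far ENT1 plus DCK would fall short, remain untested, so you would need those strains to find out. Rich media and other analogues may require transport help. Reserve ENT1 for weak sensitivity despite good blots, or add it with thymidine kinase for EdU or BrdU work.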